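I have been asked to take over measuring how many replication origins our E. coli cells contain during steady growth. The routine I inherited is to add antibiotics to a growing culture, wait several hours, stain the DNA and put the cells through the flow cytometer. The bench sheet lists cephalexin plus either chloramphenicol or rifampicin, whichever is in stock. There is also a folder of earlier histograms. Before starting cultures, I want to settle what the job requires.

These histograms arise because existing forks finish while initiation and division are blocked, leaving one chromosome for each starting origin. Any origin that fires after I add the drugs inflates my answer.

That makes the choice of antibiotic my main decision. Both stop DnaA synthesis, but initiation carries on longer in chloramphenicol, even though translation stops almost at once. Continued transcription near the origin may be responsible, though that is unproven. A cell about to go from four origins to eight can still do so, and the mean may end up roughly a quarter too high. The added rounds finish too, so sharp peaks won't warn me and waiting won't help.

My procedure will be as follows.

1. I will add rifampicin at 300 µg/ml and cephalexin at 36 µg/ml together during exponential growth.
2. I will incubate for about four hours, sampling any new condition until its histogram stops changing.
3. I will fix, stain and measure the cells, then calculate Σ n·f(n), with f(n) the fraction holding n chromosomes.
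4. I will look for discrete peaks and, if unsure, a qPCR origin-to-terminus ratio near one. These show only that replication finished.
5. Since laboratories disagree about the drug difference, I will split one culture between rifampicin and chloramphenicol (200 µg/ml), both with cephalexin. I will take the ratio of the means and look for movement into higher peaks. That ratio applies only to those conditions.

The old folder needs sorting by drug. Completed, division-blocked chloramphenicol samples get relabelled as chromosomes per cell after chloramphenicol runout. They are upper bounds, and I won't pool them with rifampicin counts.

Even rifampicin isn't proven to act instantly, and it can fail with hyperactive or heavily overproduced DnaA. For such strains I would use origin-to-terminus ratios from untreated cells, accepting that these don't give origins per cell.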